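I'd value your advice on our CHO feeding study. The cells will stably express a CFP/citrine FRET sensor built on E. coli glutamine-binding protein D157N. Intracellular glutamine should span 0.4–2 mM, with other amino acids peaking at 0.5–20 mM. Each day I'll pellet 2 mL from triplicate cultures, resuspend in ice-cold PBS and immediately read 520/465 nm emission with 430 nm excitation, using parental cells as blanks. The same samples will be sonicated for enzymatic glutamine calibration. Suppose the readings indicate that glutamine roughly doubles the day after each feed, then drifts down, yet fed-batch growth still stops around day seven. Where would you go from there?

I first wondered whether the sensor could saturate or respond to other amino acids at up to 20 mM. A saturated sensor would give a nearly flat trace, though, and the binding protein strongly favours glutamine. If the ratio tracks your enzymatic values through both feeding and decline, neither is likely to explain the pattern.

Handling matters more for absolute concentrations. A cell holds roughly 1–2 fmol of glutamine and can consume several hundred daily, so the pool can turn over in minutes when warm. Chilling slows this greatly, so spin cold too. Also, ten million cells hold roughly 15 nmol, while 5 µL of leftover medium at 4 mM adds 20 nmol. A quick cold rinse will protect the calibration, although carryover wouldn't create the rise in the intracellular FRET signal.

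I would accept that the feeds replenish glutamine, treating the exact doubling as approximate until you've checked that rinse. If day-seven levels match those that supported growth earlier, more glutamine is unlikely to help. Measure ammonia, lactate, pH, osmolality, glucose, asparagine and cysteine over days five to eight, and check oxygen supply. Then compare your current feed with a lower-glutamine feed and a day-five medium exchange, to test for ammonia accumulation or another limitation in the medium.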